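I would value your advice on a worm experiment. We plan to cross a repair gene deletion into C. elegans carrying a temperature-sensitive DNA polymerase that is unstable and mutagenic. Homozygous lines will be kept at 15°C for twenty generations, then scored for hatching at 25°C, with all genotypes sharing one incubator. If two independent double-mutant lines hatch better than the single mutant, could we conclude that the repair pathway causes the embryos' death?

Uneven temperature is what most people would query, but the shared incubator largely deals with that.

My concern is the long spell of breeding with a costly defect. Whenever some individuals escape such a cost, their descendants gain ground and the defect appears milder. Dividing T cells with an HIV reporter show the pattern: cells expressing viral genes are probably outgrown, leaving silent copies overrepresented in a late harvest.

Your polymerase could supply new mutations while poor fertility selects among them, perhaps even at 15°C. Hatching would be inflated, and you would blame the repair pathway for deaths it never caused. Both lines undergo that selection. Yeast with unstable ligase can regain the protein, probably by acquiring suppressors, but whether your worms would do likewise needs testing.

Find out how much polymerase they have before you interpret the rescue. Shift the wild type, the single mutant and both scored lines to 25°C until the single mutant's protein is depleted. Immunoblot stage-matched embryos with a loading control. If the doubles have recovered polymerase, say that rescue is associated with restored protein and go no further about the pathway. Outcross, add back the deleted gene and sequence the polymerase allele to find the cause. A pathway claim needs low protein, rescue that follows the deletion and reverses on add-back, and agreement from a second gene in that pathway.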